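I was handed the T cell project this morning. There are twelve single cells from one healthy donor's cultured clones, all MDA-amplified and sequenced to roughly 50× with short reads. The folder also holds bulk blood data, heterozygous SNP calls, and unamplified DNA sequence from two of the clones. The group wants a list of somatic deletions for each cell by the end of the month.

I need to distinguish deletions from MDA chimeras, and nearby SNPs should help, because chimeras leave intact reads on the same haplotype. My instinct is to forbid those reads entirely. However, a badly clipped or mismapped deletion read also looks intact, and I would sacrifice about three real events in ten.

I'll relabel reads against each junction consensus and ask for two supporters. The carrier haplotype gets at most one dissenting read, and its partner gets no supporters. Then I'll screen for inverted pairs, internal heterozygosity and germline events.

What stops the extra artifacts? They should become rarer as support rises. For each cell, I'll compute T(c), candidates with support c over positions with c phaseable reads, and fit a constant plus E(c) = k2·exp(−k3(c−2)), with nothing negative. My cutoff is the first count where ΣE/ΣT from there upward falls below 0.1. Cells without a decaying fit are out.

Our chemistry could behave differently, so I'll compare germline heterozygous deletion recovery with zero and one dissenter. The unamplified clones will let me check precision.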